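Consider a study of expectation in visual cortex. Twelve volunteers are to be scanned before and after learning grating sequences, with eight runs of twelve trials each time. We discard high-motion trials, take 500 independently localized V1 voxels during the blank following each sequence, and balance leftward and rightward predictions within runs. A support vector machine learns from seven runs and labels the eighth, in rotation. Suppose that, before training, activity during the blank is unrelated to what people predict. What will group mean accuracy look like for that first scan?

With 500 voxels and at most 96 trials, your classifier will probably separate the training data perfectly, even if they are pure noise. To lift test accuracy, though, those chance correlations would have to recur in the held-out run, and they have no reason to. Your voxels are localized independently, and holding out whole runs keeps temporally correlated neighbouring trials on the same side of the split. Overfitting therefore adds scatter without raising the expected score.

The other thing to consider is whether training and test sets differ in class proportions. Discarding high-motion trials could leave an excess of one label in training and the opposite excess in testing, which can push accuracy below chance. Because you balance leftward and rightward predictions within runs after exclusion, both sets stay even, and any preference for one label cancels. Run-wide signal shifts also affect both classes equally.

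You should see a group mean close to 50%. As a rough estimate, individual scores will have a standard deviation of five to seven percentage points, allowing for lost trials and dependence between folds, giving a standard error of about two points across twelve people. A mean between about 46% and 54% would be unremarkable, even with an occasional volunteer near 60%.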